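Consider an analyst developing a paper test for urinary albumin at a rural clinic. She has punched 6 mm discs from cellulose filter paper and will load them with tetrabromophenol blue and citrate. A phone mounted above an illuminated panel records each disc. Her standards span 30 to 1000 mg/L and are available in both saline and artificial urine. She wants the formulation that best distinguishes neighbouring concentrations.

The customary choice is pH 3, which keeps the blank yellow but can leave the calibration on paper two- to threefold shallower than it need be. The reason is unsettled, although a wet spot need not share its stock buffer's pH.

The analyst should therefore start at pH 4, drying 100–250 mM citrate and 5–10 mM dye separately. In one session, she runs triplicate calibrations at pH 3, 4 and 5 and reads the red channel after 15 minutes. She compares slope, linear range and detection limit, which is 3.3 times the intercept's standard deviation divided by the slope magnitude. A tinted blank alone disqualifies nothing.

Next she varies citrate strength, rechecking pH after large changes. Very strong buffer can halve sensitivity, whereas weak buffer shortens the linear range and lets urine read falsely high. If urine and saline standards disagree, she tries 500 mM at pH 4 or drops to pH 3, then confirms accuracy with spiked specimens. These starting values rest on limited evidence with bovine albumin, so her own calibrations decide.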